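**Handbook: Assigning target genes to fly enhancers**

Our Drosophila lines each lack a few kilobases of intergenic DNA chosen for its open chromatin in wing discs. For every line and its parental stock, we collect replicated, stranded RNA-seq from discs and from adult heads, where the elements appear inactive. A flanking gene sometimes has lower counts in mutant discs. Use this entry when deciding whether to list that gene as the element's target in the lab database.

1. **View each strand's uniquely mapped coverage through both flanking genes in both stocks.** Make faint disc signal visible. Deleting a terminator can send antisense RNA into a gene and may lower its expression, which a count table cannot distinguish from enhancer loss.

2. **Mark observed parental starts and ends.** Annotations miss transcripts. Trace any that lose only their ends to see whether they reach the gene in mutants, whatever its orientation.

3. **Test stranded counts between genotypes in retained DNA.** Use windows from promoter to first breakpoint and from second breakpoint to gene. Calculate reads ÷ window kilobases ÷ millions of mapped reads so abundances are comparable.

4. **Assemble mutant reads de novo and confirm with long reads.** Coverage alone cannot establish one continuous RNA.

5. **Check heads.** Changes where the surviving promoter is silent suggest another cause, such as genetic background.

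6. **Enter "allele effect, target unresolved" if an extension appears.** Its causal role needs testing with a restored terminator. Adequate coverage without extension makes this explanation unlikely. How often it happens is unknown, so inspect every line.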